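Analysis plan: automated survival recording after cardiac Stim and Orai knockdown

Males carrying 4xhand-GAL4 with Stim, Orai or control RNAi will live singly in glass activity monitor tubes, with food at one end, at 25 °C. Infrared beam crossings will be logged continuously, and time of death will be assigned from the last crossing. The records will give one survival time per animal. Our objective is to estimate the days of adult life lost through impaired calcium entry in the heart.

The primary comparison will use flies whose wings were removed at eclosion in all three genotypes. Both knockdowns damage wings with this driver, probably through its expression in the wing hearts. A damaged wing may adhere to food or glass, and a monitor will register the immobilized animal as dead. Control RNAi flies do not share this risk, so more precise timing cannot remove the bias.

**Enrollment.** Age will run from each animal's own eclosion day, allowing for delayed emergence. Males will be separated, scored for wing damage, and randomly assigned to clipped or intact arms whatever their score. Excluding damaged animals could enrich for weak knockdown.

**Preparation.** On that day, both wings will be severed near the hinge under short CO₂ exposure, leaving halteres, legs and thorax unharmed. Anesthesia and handling will be identical across genotypes. Animals will recover before loading.

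**Follow-up.** We will run a minimum of three independent cohorts, with about 30 males per genotype per arm, and increase this if pilot variation is large. Every three days we will supply fresh tubes, verify deaths visually and log adhesion.

**Primary estimate.** Within each cohort, the deficit will equal the clipped control Kaplan–Meier median minus the clipped knockdown median.

**Secondary estimate.** The intact deficit minus the clipped deficit will measure the wing contribution. Intact deficits may be two to three times too large, but support for that range is slight and tubes may differ from vials. No fixed correction will be applied.

**Validation.** Both knockdowns will be repeated with the wing-sparing driver tinC-GAL4, and contractility will be measured for each driver. Agreement with the clipped deficits will support a cardiac interpretation. Shorter survival with the milder heart defect will suggest another cause.

**Limitations.** Trapping is a presumed mechanism. Wing removal does not exclude effects elsewhere in the driver's expression pattern.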